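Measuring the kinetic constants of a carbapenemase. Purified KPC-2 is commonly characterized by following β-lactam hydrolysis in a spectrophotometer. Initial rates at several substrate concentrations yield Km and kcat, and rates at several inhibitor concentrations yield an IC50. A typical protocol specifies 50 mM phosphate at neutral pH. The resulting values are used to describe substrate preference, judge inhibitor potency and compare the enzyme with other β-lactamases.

A buffer is often the most abundant potential ligand in an assay. For KPC-2, phosphate acts as a competitive inhibitor whose Ki is approximately 7 mM. The customary concentration thus overstates both Km and IC50 severalfold and understates kcat/Km, without spoiling the curve fits. TEM-1 is scarcely affected, so sharing one buffer does not guarantee a fair comparison between enzymes.

The preferred starting medium is 10 mM HEPES, pH 7.0, containing 150 mM NaCl and 0.1 mg/mL BSA. Concentrated HEPES also elevates Km, and Tris buffers poorly at this pH.

To detect interference, obtain replicate saturation curves at buffer concentrations spanning 10 to 100 mM. Hold pH fixed and add NaCl to equalize I = ½Σcz², counting every ion's concentration c and charge z. Otherwise, salt effects are confounded with binding. Competition appears as a linear increase in Km at constant kcat.

The effect is best established for cephalothin, so its size should be checked for other substrates. Phosphate remains suitable for reproducing older work or imitating cellular levels of about 10 mM, provided the constants are labeled apparent.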